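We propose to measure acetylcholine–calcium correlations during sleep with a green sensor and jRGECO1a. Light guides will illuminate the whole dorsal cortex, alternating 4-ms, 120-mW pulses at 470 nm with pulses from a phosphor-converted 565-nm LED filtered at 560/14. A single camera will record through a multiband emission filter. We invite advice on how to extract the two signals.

Many reviewers would query blue-light photoswitching of jRGECO1a, but it is unlikely to matter at this power, pulse length and area.

My concern is that the detector stays open to a second fluorophore throughout. Unintended emission is then indistinguishable from the wanted signal. Drug screens meet this when plant flavonols, probably by fluorescing inside host cells, mimic surviving red-labelled parasites. Here the green sensor could mimic calcium, adding its own and blood-related fluctuations to the red trace and inflating the zero-lag correlation.

The route is easy to overlook. Phosphor-converted 565-nm LEDs also emit near 425 nm, and the narrow filter may transmit enough of this to excite the green sensor. Please specify an added 450-nm longpass in that excitation path. Because the leak's size is not established, image a green-only specimen with and without the longpass, and report any decrease beyond ordinary transmission loss. Calibrate both directions of crosstalk afterwards, and use only longpass-protected red frames for subtraction or correlation.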